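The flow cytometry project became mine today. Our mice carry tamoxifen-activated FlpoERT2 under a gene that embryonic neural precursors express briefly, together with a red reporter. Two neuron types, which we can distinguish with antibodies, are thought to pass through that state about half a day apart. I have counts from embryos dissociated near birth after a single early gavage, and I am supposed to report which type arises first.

I can't simply call the redder population the earlier one. Flp fused to ERT2 has the same problem as CreERT2: the drug stays active for a day or more, so both populations meet it, and the one making more recombinase may label better. In mesoderm, where T starts weak, an early dose can favour the later cohort roughly threefold. Moving the gavage ahead of gene onset could just pair fading drug with scarce enzyme and leave me few red cells.

What I need is a series of progressively later doses, one per litter, all harvested at the same age. For each embryo I'll divide red cells by total cells within each antibody gate. The type whose fraction collapses first, while the other stays labelled, left the precursor state first. If we later want to sort that type by reporter alone, we'll need a driver the other never expresses.

The link between enzyme level and efficiency is only correlative, and our driver may not rise. I'll check by staining both stages together for the oestrogen receptor domain and comparing nuclear intensity.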